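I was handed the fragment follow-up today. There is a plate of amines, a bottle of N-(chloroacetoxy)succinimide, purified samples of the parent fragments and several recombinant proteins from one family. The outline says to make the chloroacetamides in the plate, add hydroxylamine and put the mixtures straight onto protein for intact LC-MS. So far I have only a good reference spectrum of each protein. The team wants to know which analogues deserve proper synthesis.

Each labelling percentage will come from the modified and unmodified peaks of a protein that has spent a day with everything in the reaction well. That includes hydroxylamine. It removes ester that could acylate my proteins, but it can also wipe out a protein's signal, leaving me nothing to integrate. Could I check just one family member? No, because OTUD7B can be sensitive where its close homologue OTUD7A is fine.

So my first job is four full-length assay incubations per protein: DMSO, hydroxylamine alone, and amine-free reaction mixture with and without quench. I must compare raw intensities alongside masses, since normalised spectra hide losses. Wherever hydroxylamine depresses the signal, I'll leave it out, as long as the unquenched blank shows mostly native protein and little at +76 Da. If both options fail, I'll cut the ester or purify. Destabilisation is only a suggested explanation, and I have no established safe dose to fall back on.

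Then I'll combine 20 µL of each 10 mM amine with 20 µL of ester (two equivalents) and diisopropylethylamine (three), all in DMSO, reserving solvent-only and reagent-only wells. After an hour I'll check conversion by LC-MS. Tolerant proteins get a separate aliquot, freshly quenched at the level I tested.

I'll dilute from a nominal 5 mM to 50 µM into 0.5–1 µM protein in 25 mM HEPES pH 7.5 with 50 mM NaCl, and measure after 24 hours at 4 °C. Unquenched wells could hold up to 50 µM × (2 − fractional conversion) of ester, so I need the reagent-only wells to show the real background.

To make my shortlist, an analogue must give the expected adduct, label only once and beat its purified parent at matching concentration. I'll keep separate rankings for each protein and quench condition, confirm with purified material, and judge selectivity by competition in lysate.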